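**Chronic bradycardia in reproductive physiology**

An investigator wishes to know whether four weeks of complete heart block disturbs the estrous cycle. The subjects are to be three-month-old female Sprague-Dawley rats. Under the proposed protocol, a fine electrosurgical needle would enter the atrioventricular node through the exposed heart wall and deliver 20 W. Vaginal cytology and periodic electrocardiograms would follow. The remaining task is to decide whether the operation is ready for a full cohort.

Age matters in this operation. Needle ablation can produce lasting block in six-month-old female Sprague-Dawley rats under conditions that kill three-month-old females. In males of about 200 g, the embedded needle often sticks at 20–25 W and causes fatal bleeding. Most such males develop four-week block when a rounded, polished 0.8 mm tip is instead rested on the surface. Its benefit in females remains to be established, and needle results are good in some laboratories and poor in others.

Begin by testing both electrodes on fresh hearts from female cadavers of the intended age. Note sticking, tearing and distance from the aorta. A cleanly releasing needle remains eligible. Otherwise, try the blunt tip first, placing it between the aorta and the fat pad beside the right auricle without touching the vessel. Apply 20 W for 5 seconds in coagulation mode.

Next, conduct a small approved survival pilot with anesthesia, ventilation and pain relief. Express first-hour bleeding deaths and four-week block as fractions of all animals operated on. Enroll the cohort only with an electrode that performs well on both.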